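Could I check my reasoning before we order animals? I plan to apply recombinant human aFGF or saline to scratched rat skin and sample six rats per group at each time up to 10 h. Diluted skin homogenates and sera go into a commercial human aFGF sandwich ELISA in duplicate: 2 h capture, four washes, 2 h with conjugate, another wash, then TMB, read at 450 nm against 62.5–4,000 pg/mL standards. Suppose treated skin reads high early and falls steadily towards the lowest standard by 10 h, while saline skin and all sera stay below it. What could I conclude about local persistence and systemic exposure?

An aFGF molecule landing on scratched skin meets exudate, proteases and heparan sulfate. Matrix binding holds it locally, while unfolding, degradation and cellular uptake remove it over hours. Any that reaches blood is greatly diluted and rapidly cleared, so modest absorption could go undetected.

In the well, it competes with related rat growth factors and insulin. To explain the signal, these would have to register strongly, yet equally scratched saline skin and all sera read below the lowest standard. To mimic the decline by blocking capture, they would have to rise steadily and occupy most of the antibody. That is implausible for structurally unrelated insulin and unlikely for other FGFs at tissue concentrations.

The reasonable conclusion is that extractable, immunoreactive aFGF persists at the site for several hours and approaches the quantification limit by 10 h, with no quantifiable systemic exposure at the sampled times. The serum limit is 62.5 pg/mL multiplied by the dilution factor. This supports predominantly local, transient exposure, although it establishes neither zero absorption nor retained biological activity.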